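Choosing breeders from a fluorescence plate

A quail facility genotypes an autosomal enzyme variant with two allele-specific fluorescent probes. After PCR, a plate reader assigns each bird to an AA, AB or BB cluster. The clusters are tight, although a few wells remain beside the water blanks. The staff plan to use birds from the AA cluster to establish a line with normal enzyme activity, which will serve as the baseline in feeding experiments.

An endpoint genotyping assay reports which alleles amplified, but it does not reliably count them. A bird with one A allele and a deletion on the other chromosome produces only A fluorescence. Because the reaction approaches a plateau, that bird can sit comfortably among true AA birds. Two such parents produce, on average, one chick in four with no copy of the region, potentially putting enzyme-deficient animals into the baseline group.

Select breeders as follows.

1. Investigate the silent wells. Amplify the assayed exon and a neighboring exon with fresh primers, together with an unlinked control. Persistent failure at the gene in otherwise amplifiable DNA suggests a homozygous deletion.

2. Locate any missing segment with amplicons spaced along the gene, and confirm lost exons by sequencing cDNA across it. Retain affected birds separately as standards.

3. Estimate the carrier burden. With random mating and a homozygote fraction h, the allele frequency is q = √h and the carrier fraction is 2q(1−q). Just 1% homozygotes therefore implies 18% carriers. A small flock can contain carriers without yielding any silent wells.

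4. Measure dosage in every proposed AA breeder, male and female. This is the step that protects the line. In real-time PCR, calculate ΔCt as target Ct minus the Ct of a single-copy autosomal reference, then subtract the ΔCt of a two-copy calibrator to obtain ΔΔCt. An AB bird is a useful calibrator because both its alleles are visible. With efficiencies near 100%, 2^(−ΔΔCt) is about 1 for two copies and 0.5 for one. Use replicates, and verify locally that the assay separates these values.

5. Mate qualifying birds in individual pairs. Check dosage and enzyme activity in their chicks before merging families.

Additional testing can be omitted when the breeders themselves have verified sequence and copy number throughout the gene. A published genome from their breed does not supply that evidence.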